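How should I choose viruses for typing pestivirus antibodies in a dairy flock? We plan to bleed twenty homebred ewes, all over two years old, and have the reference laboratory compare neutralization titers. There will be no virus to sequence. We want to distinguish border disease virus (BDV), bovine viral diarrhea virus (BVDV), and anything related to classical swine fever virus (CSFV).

Maternal antibody is the usual worry, but your ewes lost theirs long ago.

Look instead at "anything related", which asks a test to cover a varied group. A detector needs particular features, and members lacking them seem absent. An antibody to a modified DNA base, for instance, can barely bind when the opposite strand is unmodified, for unknown reasons.

Your detectors are the test viruses. A poorly matched CSFV strain will read low, letting BDV win by default.

One strain cannot represent CSFV. On limited evidence, sheep infected with a CSFV-related ovine pestivirus neutralize genotype 2 strongly, but genotype 1 generally less well than BDV. Request Alfort/187 (genotype 1) plus Diepholz and Catalonia01 (genotype 2) from the outset, alongside BVDV-1, BVDV-2, two BDV strains and ideally the ovine virus. Compare each species' highest endpoint titer, requiring a fourfold lead, and refer any CSFV lead to the veterinary authority.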